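When does a cell-specific tool stop being specific? In nematodes, age can be enough. Transgenes using the rab-3 promoter to restrict silencing to neurons can become active in the older intestine, leaving it unclear which tissue changed the animal's lifespan.

The source tissue can also matter. Antibody beads for astrocytes retrieve many myelin-lineage cells from young mouse forebrain, probably because some display the same antigen, and their transcripts are counted as astrocytic. Each tool has been carried beyond the conditions that justified its name.

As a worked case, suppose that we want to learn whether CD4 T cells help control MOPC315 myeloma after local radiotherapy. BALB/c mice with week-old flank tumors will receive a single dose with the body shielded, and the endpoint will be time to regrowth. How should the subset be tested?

Eliminating a population by its marker assumes exclusivity, and any unsuspected sharer contributes to the outcome under the wrong name. With anti-CD4, the myeloma could occupy the position of the intestine or the myelin cells. It reportedly expresses CD4, and the antibody can slow it in vaccinated mice, probably directly. If this also happens after irradiation, delayed regrowth would disguise the loss of immune control.

A tumor's lineage does not exempt it from a depleting antibody. Stain the inoculum and excised tumors, irradiated and untreated, with the intended clone, excluding host lymphocytes. If they are positive, delete CD4 from the line before depleting. Verify that the derivative retains its growth and radiation response, and is unaffected by antibody in mice without T cells.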